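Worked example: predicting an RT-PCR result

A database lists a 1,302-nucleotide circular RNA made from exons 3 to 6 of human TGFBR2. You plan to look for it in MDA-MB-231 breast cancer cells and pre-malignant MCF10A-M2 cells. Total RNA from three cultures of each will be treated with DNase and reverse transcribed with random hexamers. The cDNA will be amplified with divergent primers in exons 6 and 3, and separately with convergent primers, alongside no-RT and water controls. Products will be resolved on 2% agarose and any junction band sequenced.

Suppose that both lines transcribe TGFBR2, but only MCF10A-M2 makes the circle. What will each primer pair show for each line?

Let's draw exons 3 to 6 in a row and put the primers on. The convergent pair faces inward, so it amplifies ordinary TGFBR2 cDNA, and also the circle if both sites lie within it. The divergent primers face away from each other on the linear message. They only converge when the end of exon 6 is joined to the start of exon 3. Random hexamers need no poly(A) tail, so we will copy both kinds of RNA.

Could we get that junction without a circle? A tandem duplication of these exons would put exon 6 before exon 3 in a linear transcript, and neither DNase nor sequencing the junction would expose it. Cancer lines do carry rearrangements, but we would need an expressed duplication with breakpoints flanking precisely these exons, and nothing here suggests one. It is too unlikely to change our prediction.

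We might also wonder about reverse transcriptase switching templates. That tends to give scarce products joined at short repeats, and would rarely give a reproducible band joined exactly at the splice sites. Sequencing should distinguish the two.

So we expect the convergent primers to give a band of the expected size in both lines, in all three cultures. The divergent primers should give a junction band in MCF10A-M2 and no specific band in MDA-MB-231. Its size depends on the primers' distances from the junction, so it need not be 1,302 base pairs, and its sequence should run from the end of exon 6 directly into exon 3. The no-RT and water lanes should be blank. If we later want independent evidence of circularity, we can test RNase R resistance.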